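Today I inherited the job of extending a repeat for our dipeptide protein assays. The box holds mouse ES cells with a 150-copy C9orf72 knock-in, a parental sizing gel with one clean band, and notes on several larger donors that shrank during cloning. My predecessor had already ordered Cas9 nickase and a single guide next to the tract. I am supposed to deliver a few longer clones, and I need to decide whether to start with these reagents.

A rushed verdict that nickases cannot expand repeats would make me discard the right enzyme. That worry belongs to FXN and TCF4, where nicks may yield nothing and I would cut beside the tract with wild-type Cas9. My cells carry C9orf72, where nicks favor growth and cuts often remove sequence. I will use the nickase, size colonies by spanning PCR, and confirm gains with long reads. Since labs disagree on outcomes, I will compare my first plate with untreated subclones before picking more.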